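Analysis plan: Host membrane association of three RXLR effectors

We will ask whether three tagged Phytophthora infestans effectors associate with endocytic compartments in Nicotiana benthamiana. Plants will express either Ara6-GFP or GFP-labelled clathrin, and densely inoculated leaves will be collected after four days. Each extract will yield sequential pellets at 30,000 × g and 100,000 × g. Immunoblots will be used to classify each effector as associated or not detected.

Testing only the 100,000 × g material could produce false negatives, because effector-bearing compartments appear mostly to sediment earlier, probably as endosomes. Our primary samples will therefore be detergent-free anti-GFP captures from the 30,000 × g pellet. Bands in crude pellets will not guide this choice, since co-sedimentation does not establish association. As the preference rests on few effectors, we will also capture from the faster pellet. We will report eluted effector and its ratio to eluted bait for equal leaf mass, switching fractions only if those measures justify it.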